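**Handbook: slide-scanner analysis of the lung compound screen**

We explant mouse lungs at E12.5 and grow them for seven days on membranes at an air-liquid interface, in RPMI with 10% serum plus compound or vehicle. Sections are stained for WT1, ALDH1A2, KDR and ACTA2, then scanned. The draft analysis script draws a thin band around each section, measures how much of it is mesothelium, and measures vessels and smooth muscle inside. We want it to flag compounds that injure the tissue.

Switch off the mesothelial coverage score before running the screen. After a week in these conditions, WT1 and ALDH1A2 cannot be expected to outline any surface, including the one facing the air. The script could therefore flag healthy explants as injured.

1. **Inspect day-seven vehicle controls for every marker.** Normal staining has to be defined in tissue of the final culture age. Requiring WT1 and ALDH1A2 to agree gives no protection, because both can fail.

2. **Include uncultured E14.5 lung in each staining run.** Process and scan it identically. A clear outline there, alongside a poor one in vehicle explants, points to culture as the cause and shows that the antibodies and scanner work.

3. **Retain only channels that label the expected structures in independent controls.** Try EMCN in place of KDR, which can be unreliable even though endothelium persists. ACTA2 and TAGLN for smooth muscle, and POSTN for fibroblast matrix, tend to keep their embryonic patterns. S100A4 can label fibroblasts but may show only part of its usual pattern.

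4. **Export mesothelium as "not assessable" unless the controls validate its markers.** A coverage percentage would look meaningful to anyone reading the spreadsheet. Tell image reviewers that missing, patchy or misplaced signal does not by itself show toxicity or rough handling.

5. **Use another design for questions about mesothelium.** Work with uncultured lungs, validate an independent lineage label, or fix explants at intervals from day zero to see whether the markers hold in shorter cultures. Adjusting the intensity threshold cannot make an unfaithful marker identify the right cells.

6. **Run the final script on blinded controls.** If it calls them injured, revise the rule or remove the channel before analyzing any compounds.

The evidence for these failures is limited and qualitative. Their onset and cause are unknown, as is the fate of the mesothelial cells, so repeat these checks whenever the medium or culture length changes.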